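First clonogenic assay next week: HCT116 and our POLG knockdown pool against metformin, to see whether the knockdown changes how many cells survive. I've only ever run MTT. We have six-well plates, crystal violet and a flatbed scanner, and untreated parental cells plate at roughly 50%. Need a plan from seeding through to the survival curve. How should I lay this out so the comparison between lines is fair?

Seed both lines together and normalise each to its own untreated plating efficiency, since the knockdown may plate worse anyway. Ideally, compare against a non-targeting pool at similar passage, and confirm knockdown at seeding.

This week, check each line's plating efficiency if you can. For the assay, seed log-phase single cells in 2 mL, in triplicate. Start with 200 per well for 0, 0.5, 1 and 2 mM metformin, and both 400 and 2,000 for 5 and 10 mM. Scale up for poor plating, aiming for 30 to 100 colonies.

Add drug after overnight attachment and refresh every three to four days. Continuous exposure measures growth inhibition too, so for lasting survival, wash out after 48 to 72 hours instead. Keep glucose, pyruvate and uridine identical, as they can shift the response.

At 10 to 14 days, rinse with PBS, fix in methanol for 10 minutes, stain with 0.5% crystal violet for 20 minutes, wash and dry. Scan at 600 dpi or more and count colonies of at least 50 cells, blinded. Check small ones microscopically, because slow knockdown growth can mimic killing.

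Surviving fraction is colonies divided by (cells seeded × untreated plating efficiency, as a fraction). Plot it on a log axis against dose, and test the line-by-dose interaction across three independent experiments.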